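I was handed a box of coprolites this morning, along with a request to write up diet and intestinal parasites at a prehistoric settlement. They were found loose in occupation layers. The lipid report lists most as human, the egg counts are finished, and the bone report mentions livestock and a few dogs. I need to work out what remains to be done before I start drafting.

Everything I say about people will rest on those lipid labels, and with dogs around they are provisional. A specimen can have human sterols and bile acids yet hold far more dog than human DNA. I am tempted to check only the bony ones, but that would leave the others resting on the very test I doubt. They can go first, and the rest must follow.

I'll request extractions from about 0.25 g of each core and 2–4 million shotgun reads per library. After deduplicating and classifying reads against a broad database, I'll tabulate dog counts, human counts and dog/(dog+human). I have no established threshold or error rate to lean on, so I need blanks, adjacent soil and coprolites of known origin. I also want short fragments with terminal C-to-T damage, and I must weigh contamination and dog eating.

Agreement between lipids and authenticated DNA earns a place in my human table. Mostly dog DNA means exclusion as possibly canine, with the conflict noted. I'll mark failures as producer unconfirmed. The egg identifications stand regardless.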